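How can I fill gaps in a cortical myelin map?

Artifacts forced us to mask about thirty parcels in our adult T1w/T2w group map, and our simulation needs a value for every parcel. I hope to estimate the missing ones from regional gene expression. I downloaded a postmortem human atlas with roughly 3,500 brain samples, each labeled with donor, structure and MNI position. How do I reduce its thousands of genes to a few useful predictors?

Build spatial expression gradients from the whole atlas, including subcortex, brainstem and cerebellum. Subsetting to cortex looks natural, but it can weaken the predictors on which all your estimates depend. Expression varies rather little within cortex, whereas differences between structures help locate axes that continue through it. Partial least squares (PLS) against position can exploit those differences. That benefit is not established for PCA.

1. Remove donor effects with all structures pooled, leaving the differences between structures intact.
2. Make X the centered expression matrix. Make Y the standardized values of (|x|, y, z), which combines the hemispheres.
3. Set aside 30% of samples. On the rest, select the PLS component count by repeated tenfold cross-validation of coordinate prediction. Check it on the reserved samples and on omitted donors. About three components is typical.
4. Train again on all samples and obtain scores as T = XR, using the fitted rotation matrix R. They should run roughly front to back, top to bottom and midline to side.
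5. Now take the cortical rows of T. Interpolate them onto your surface with distance weights, choosing the smoothing that best predicts withheld scores, and average within your imaging parcels.
6. In intact parcels, fit T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Use those coefficients to estimate the masked parcels.
7. Hide intact patches about as large as your gaps and see how well you recover them. Compare against coordinates alone, and spin-test the overall association, because smoothness can produce agreement by itself.
8. If you have another adult expression dataset, refit on shared genes, apply that model to it, and correlate regional scores.

Also run cortex-only PLS and bootstrap the R² gap. The case for keeping everything rests on one atlas, and having more samples may explain part of the gain. Label the filled values as estimates in your simulation.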